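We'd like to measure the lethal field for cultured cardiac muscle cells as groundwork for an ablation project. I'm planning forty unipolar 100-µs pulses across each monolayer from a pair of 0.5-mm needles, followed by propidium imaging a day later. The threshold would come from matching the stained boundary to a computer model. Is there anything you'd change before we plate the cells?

In carcinoma monolayers, lethal trains like yours generate gas at thin cathodes, which models omit, and lesions can shrink after 2–4 hours, raising apparent thresholds. Cardiac cells may differ, and findings are mixed across labs, so check for bubbles and compare separate early and 24-hour wells.

Start with a 1.2-mm cathode, keep your anode, and stain at 2–4 hours. Model the new geometry at 1 V, then multiply the boundary field by your voltage. If lesions grow overnight, stain later. If they shrink, stay early and verify death with another assay.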